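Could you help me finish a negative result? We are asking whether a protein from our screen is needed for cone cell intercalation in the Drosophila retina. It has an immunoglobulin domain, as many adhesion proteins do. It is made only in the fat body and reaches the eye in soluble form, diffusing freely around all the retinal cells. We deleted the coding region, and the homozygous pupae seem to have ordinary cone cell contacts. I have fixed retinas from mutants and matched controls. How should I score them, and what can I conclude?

The most important step is to compare your homozygotes with controls at the same developmental stage, because a young retina can look stalled and an old one may have caught up after a delay.

Your whole-animal deletion is the right design. Such mutants can mislead when a protein holds particular cells together: competing junctions may all weaken in step, and a defect appears only when neighbors differ. That calls for mosaics scored by the position of the mutant cells. Your protein, however, comes from the fat body and bathes the whole retina. A mutant clone in the eye would receive just as much as the cells beside it, so making clones would create no difference to test.

1. Select retinas fixed just after controls normally finish intercalating, and check their stage against independent developmental landmarks.
2. Confirm the deletion by PCR, and check that the protein is absent from mutant pupae.
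3. Stain a junction marker such as E-cadherin, and image comparable regions at the level of the cone cell adherens junctions.
4. Hide the genotypes. Record whether each quartet keeps its old contact, sits at a four-way vertex, has completed the exchange, or is abnormally arranged.
5. Divide defective quartets by quartets scored for each animal. Treat animals as your replicates, since ommatidia in one eye share their history.
6. Report the difference between genotypes with a confidence interval. Add animals if the interval still includes a defect large enough to matter to you.

If the genotypes agree, you can write that the protein is not required for completing cone cell intercalation under these conditions. Fixed samples will not reveal small changes in speed, so keep the claim to completion. You do not need eye clones to support it.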